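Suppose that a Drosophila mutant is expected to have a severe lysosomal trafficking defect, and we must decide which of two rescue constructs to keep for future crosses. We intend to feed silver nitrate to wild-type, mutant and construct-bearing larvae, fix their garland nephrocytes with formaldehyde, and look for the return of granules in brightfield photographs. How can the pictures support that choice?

A visible granule requires two things. The cell must have stored material, and that material must stand out in the image. Rescue concerns the first, so the conditions affecting the second must be matched.

Photographing slides as they come doesn't ensure this. Silver inclusions in fixed garland cells can be just yellowish, and UV apparently browns them. A rescued sample kept dark could therefore look weaker than one previously viewed in the DAPI channel.

At constant lamp output and optics, dose equals intensity multiplied by time, so equal times give equal doses. It follows that you should find the cells in brightfield, then illuminate every sample for 10 seconds with a 100 W mercury lamp through the DAPI filter. Include blank-looking cells and silver-free controls, and photograph in brightfield at unchanging camera settings.

This separates normal cells, with clear brown granules, from severely defective ones, with almost none. Shade is unproven as a measure of silver, so it cannot rank two working constructs. Provided the silver-free cells lack brown granules, keep any construct that restores them.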